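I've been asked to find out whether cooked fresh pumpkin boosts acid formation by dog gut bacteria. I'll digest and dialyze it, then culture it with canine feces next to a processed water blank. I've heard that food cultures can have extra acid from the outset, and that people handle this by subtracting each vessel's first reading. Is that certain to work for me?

It is my best first move, though I can't count on it. Concentrated powder digests in infant stool often start at unequal acid levels, and endpoint subtraction keeps that gap. With fresh pumpkin and dog feces, I should look for the same thing. Even corrected values will show only production minus consumption, and a slow first sample could miss early gains. Extra tubes are cheap, so I'll sample every vessel right at inoculation, subtract the blank's change from the pumpkin's change for each acid, and report that net figure with the baselines.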